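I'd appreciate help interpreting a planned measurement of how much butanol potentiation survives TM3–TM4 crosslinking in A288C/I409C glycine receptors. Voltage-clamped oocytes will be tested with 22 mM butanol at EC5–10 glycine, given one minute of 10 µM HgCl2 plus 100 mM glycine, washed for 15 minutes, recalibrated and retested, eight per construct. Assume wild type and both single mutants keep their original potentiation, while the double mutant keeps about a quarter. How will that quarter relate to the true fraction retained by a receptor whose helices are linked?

The quarter is a reasonable estimate if linking is nearly complete, and otherwise an upper limit. Any subunits left unlinked still respond to butanol, so a fully linked receptor probably retains a quarter or less. If linking also reduces current, the unlinked receptors will be overrepresented in your recording.

Could mercury instead bind each cysteine separately and obstruct butanol without bridging anything? Your single mutants can form those same S-Hg-Cl adducts, yet keep their potentiation. The loss would therefore have to require two individually harmless adducts together. That is unlikely, because once mercury binds one thiol, a neighbouring thiol should capture it much faster than a second mercury arrives from a 10 µM solution. Bridging is the sound interpretation.

Recalibrating to EC5–10 also keeps a shift in glycine sensitivity from masquerading as lost potentiation, and the wash removes free mercury while leaving the stable bridge in place. You can report that crosslinking removes at least about three quarters of the potentiation, within the error of your eight oocytes.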